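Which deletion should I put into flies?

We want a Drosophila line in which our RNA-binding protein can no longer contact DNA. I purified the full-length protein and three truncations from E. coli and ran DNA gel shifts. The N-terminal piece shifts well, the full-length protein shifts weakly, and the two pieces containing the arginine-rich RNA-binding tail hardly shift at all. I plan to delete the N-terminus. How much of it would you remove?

Each of those lanes reflects a protein fragment plus whatever followed it out of the bacteria. Pieces with the RNA-binding tail may carry the most host RNA, which can conceal DNA binding. Your map could therefore reflect RNA load, and your flies could retain a DNA-binding tail.

Before picking boundaries, redo all four titrations with and without RNase pretreatment, using equally old aliquots. Begin at 0.5 units of RNase A plus 20 of T1 per 500 ng, at 37°C for 30 minutes. For every construct, establish that it remains soluble and has lost its RNA, judged by a stained gel and an A260/280 of about 0.5–0.7 after clearing the digest. Constructs that precipitate or retain RNA need another route, such as anion exchange or refolding after 4–8 M urea column washes.

Count only shifts that deplete free probe and are missing from both the RNase-plus-probe and protein-only lanes.

If the tail now binds, an N-terminal deletion will not suffice. If it stays inactive, subdivide the N-terminus. Either is plausible, as masking has been examined in few proteins.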